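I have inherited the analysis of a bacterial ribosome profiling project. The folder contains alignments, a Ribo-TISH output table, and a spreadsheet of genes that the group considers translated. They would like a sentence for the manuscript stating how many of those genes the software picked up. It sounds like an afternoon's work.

What catches my eye is a caller built for eukaryotes being used on a bacterium. There, Ribo-TISH mostly emits short stretches inside genes. Those in frame end where the gene ends, so matching stops would have me counting scraps as whole genes.

I'll require gene and call to overlap by 70% of each one's length, using `bedtools intersect -u -s -f 0.7 -r -a translated_cds.bed -b tish.bed`, and divide the line count by the spreadsheet's total. Since 70% is only a convention, I'll also report 1% and 90%. If the count plunges as I tighten, I'll check the dropouts for truncation in a browser.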